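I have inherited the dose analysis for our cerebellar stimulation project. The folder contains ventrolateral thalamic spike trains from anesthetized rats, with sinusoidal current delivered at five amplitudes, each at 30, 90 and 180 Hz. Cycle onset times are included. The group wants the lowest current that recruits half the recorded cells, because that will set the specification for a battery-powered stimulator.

Everything hangs on what I count as recruited. Suppose a cell has one phase peak at low current and gains another, half a cycle away, at higher current. That seems plausible with Purkinje cells facing different ways across the folds. Even a 2:1 split would cut its ordinary phase-locking value to a third. I could mistake recruitment for dropout and specify far too much current.

So for each cell, amplitude and frequency, I will draw the histogram and take two scores from the N spike phases: A = |mean(exp(iθ))| and B = |mean(exp(2iθ))|. Opposite peaks reinforce each other in B. A cell counts as recruited if whichever is higher clears 4.2/√N. Then I can plot the recruited fraction against current and read off the halfway crossing.

That cutoff is conservative, so I should see how far the crossing moves when I change it. Artifacts also grow with current and could fake paired peaks. I will remove a moving cycle-averaged template and examine spike shapes by phase before giving anyone a number.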